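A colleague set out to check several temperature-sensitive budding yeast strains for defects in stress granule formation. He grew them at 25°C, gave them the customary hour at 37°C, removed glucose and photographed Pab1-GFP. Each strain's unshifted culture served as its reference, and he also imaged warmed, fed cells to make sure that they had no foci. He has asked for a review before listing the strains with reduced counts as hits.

Most people would start with that same hour, to be sure of inactivation. Unfortunately, it can weaken granule formation even in wild type, so a strain could make his list through heat alone. His fed control asks whether warming creates foci and cannot reveal whether it prevents them. Merely adding a heated wild type is insufficient, because real defects are hard to see when both strains are suppressed.

He should repeat the work with about 10 minutes in prewarmed 37°C glucose medium, followed by 10 minutes in warm glucose-free medium and immediate imaging. For every strain, including wild type, he needs the percentage of cells with foci, starved minus fed, with and without shifting. Hits are strains in which shifting lowers that value substantially more than in wild type.

The onset of suppression is poorly documented, so he should first check wild type across holds from zero to 60 minutes. A poor response means he should heat less, leaving starvation unchanged. Strains that seem unaffected deserve an hour at 33°C, and stay unresolved until inactivation is demonstrated.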